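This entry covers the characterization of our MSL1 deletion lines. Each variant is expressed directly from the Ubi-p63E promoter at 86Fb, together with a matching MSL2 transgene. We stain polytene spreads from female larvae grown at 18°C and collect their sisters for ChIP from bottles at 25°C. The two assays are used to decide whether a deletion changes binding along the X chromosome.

Provisionally assume that the 18°C larvae contain more transgenic protein. Ubi-driven MSL1 and MSL2 at 86Fb accumulate to higher levels in the cold, opposite to the GAL4/UAS trend, so matching genotypes does not match doses. The evidence covers one genotype, and the size of the rise is unknown.

1. Blot female salivary glands from independent rearings at both temperatures, and do likewise for the ChIP tissue. Other material may respond differently.
2. Probe both proteins, because extra MSL1 raises MSL2. Include wild-type males to show normal levels.
3. Quantify against a twofold dilution series, since saturated bands hide differences.
4. Calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R above zero supports an increase. If R is near one, dosage is unlikely to separate the assays.
5. Compare each deletion with full-length MSL1 at equal temperature and copy number, because surplus protein can conceal a defect.
6. Above all, confirm the key binding result at one shared temperature before merging spreads with ChIP. Otherwise, you may be describing two different doses.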